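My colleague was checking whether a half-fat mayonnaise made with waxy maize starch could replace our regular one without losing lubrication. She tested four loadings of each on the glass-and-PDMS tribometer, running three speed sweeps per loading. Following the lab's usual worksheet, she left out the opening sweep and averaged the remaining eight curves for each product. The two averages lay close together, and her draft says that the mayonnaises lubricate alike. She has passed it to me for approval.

I cannot approve that conclusion yet, because it rests entirely on mayonnaise that had already been worked. Friction can drop more between sweeps in a starch-thickened recipe, letting it nearly catch up with the regular one after a single pass. Any initial difference would be in the omitted curves.

She should restore them and calculate separate means and standard deviations for sweeps 1, 2 and 3 across the four loadings, at each speed. If the products separate in sweep 1 and converge afterward, the report should say that they lubricate alike only after shearing.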